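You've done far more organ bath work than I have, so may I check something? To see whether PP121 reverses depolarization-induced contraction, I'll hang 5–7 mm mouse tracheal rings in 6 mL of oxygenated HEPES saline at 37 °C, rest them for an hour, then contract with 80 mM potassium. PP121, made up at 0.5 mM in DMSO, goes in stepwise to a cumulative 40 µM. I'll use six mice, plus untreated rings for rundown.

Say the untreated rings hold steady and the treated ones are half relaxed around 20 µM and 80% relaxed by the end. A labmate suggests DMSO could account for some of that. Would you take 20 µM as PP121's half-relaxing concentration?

I'm picturing what a muscle cell in that ring experiences. Potassium depolarizes it, calcium enters, and force settles to a plateau. Then the additions begin, each bringing solvent along with drug. Reaching 20 µM from a 0.5 mM stock is only a 25-fold dilution, so about 250 µL has gone into the bath and the cell is in 4% DMSO. At 40 µM, it has received about 520 µL and is in 8%.

That is roughly 0.55 and 1.1 M DMSO, on top of saline of about 0.3 osmolar. With each large step, the cell loses water, then regains volume as DMSO enters. Its channels and contractile proteins then sit in solvent at concentrations that can themselves depress smooth muscle force. Organ baths are usually kept to around 0.1–0.3%, so you exceed that more than tenfold by the midpoint. Because solvent rises in lockstep with drug, it could produce a convincing concentration–response curve by itself, accounting for much or possibly all of the relaxation.

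I also wonder about diluting the potassium, but falling from 80 to about 74 mM shifts its equilibrium potential by only about 2 mV, which is minor. Meanwhile, a cell in an untreated ring experiences none of this. Its steady force shows only that the contraction lasts.

So no, I wouldn't take 20 µM as PP121's half-relaxing concentration. Your labmate is right, and that value describes PP121 plus 4% DMSO, probably overstating the drug's potency. I'd make a 20–40 mM stock, if it dissolves fully, giving 0.2–0.1% DMSO at the top dose, and watch for precipitation in the bath. Give paired rings identical DMSO additions on the same schedule, check that potassium responses recover after washout, and fit the new curve against that vehicle control. Simply subtracting an 8% DMSO curve would be unreliable, since the effects needn't be additive.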